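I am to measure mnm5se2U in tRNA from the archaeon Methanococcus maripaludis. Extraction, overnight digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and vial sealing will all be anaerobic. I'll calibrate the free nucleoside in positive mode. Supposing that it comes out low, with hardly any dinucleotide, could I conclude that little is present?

Air oxidation of selenium is the obvious fear, but the anaerobic handling covers that.

What bothers me is leaving a delicate molecule with catalysts for hours. They can act on more than their assigned target, moving material into forms that nobody counts. Crystallographers see a linker bind in place of their intended peptide, probably because the kinase that they added phosphorylates both. If my enzymes also make something extra, I would mistake conversion for scarcity.

This mixture can release mnm5se2U as an unidentified product 154 Da heavier, even with the dinucleotide nearly gone. For archaeal tRNA that is only a suspicion, so I'll search the entire run at m/z 506.0 ± 0.2, alongside 352.041 and 658.066. A real candidate should show selenium's isotope pattern and base fragments, and be absent from an enzyme-only blank. If it is substantial and I can't calibrate it, I'll report only a lower bound.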